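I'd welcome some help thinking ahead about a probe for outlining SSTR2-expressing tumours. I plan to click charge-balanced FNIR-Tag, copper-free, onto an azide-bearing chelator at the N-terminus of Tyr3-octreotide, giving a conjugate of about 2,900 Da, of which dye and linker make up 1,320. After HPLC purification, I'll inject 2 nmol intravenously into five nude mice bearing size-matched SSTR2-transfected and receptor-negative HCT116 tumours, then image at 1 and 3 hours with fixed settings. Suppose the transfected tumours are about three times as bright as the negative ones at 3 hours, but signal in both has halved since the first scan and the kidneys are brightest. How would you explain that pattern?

Let's begin with what this scaffold was built for. Tyr3-octreotide normally carries a chelator and a small radiometal. It relies on an exposed receptor-binding turn, good water solubility and rapid clearance of unbound material. We are adding dye and linker amounting to about 45% of the final mass, so we should ask whether those properties survive.

Could that bulk spoil binding or internalisation? It could reduce either, but we are attaching it through the N-terminal chelator, away from the Phe/Tyr-D-Trp-Lys-Thr binding region, at a position that tolerates large additions. To overturn our reading, binding would have to be too weak to distinguish the tumours. A threefold advantage over size-matched tumours from the same parent line argues directly against that. Some lost affinity remains possible, but targeting evidently survives.

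Could the dye instead dictate distribution? Hydrophobic cyanines can stick to albumin and send a peptide to the liver. Charge-balanced FNIR-Tag is designed to limit that, and at 2,900 Da our conjugate is easily filtered. Bright kidneys fit filtration followed by some tubular reabsorption, as with the radiolabelled peptides.

Now we look at the timing. At one hour, both tumours contain circulating and interstitial probe, which drains as blood levels fall. If both signals halve, the ratio was already about three, and the excess in the transfected tumour has halved too. So some receptor-associated probe is also leaving, plausibly through dissociation or efflux. That is compatible with specific binding and does not by itself show defective internalisation.

We would read this as SSTR2-mediated uptake, with ordinary washout of a small peptide and predominantly renal clearance. Blocking with excess octreotide would confirm specificity. On these numbers, one hour offers similar contrast between the tumours with twice the signal, and the kidneys will chiefly hinder outlining lesions close to them.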